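Dear colleague,

Anyone selecting RNA switches would assume that the best survive selection. Yet when candidates must first stick to a short tethering strand, those that fold their docking sequence out of reach wash away, however well they regulate.

Malaria researchers meet something similar. Species-specific probes can pass their controls yet miss parasites in tissue, possibly because the target RNA is folded. A genus-wide probe exposes the shortfall. Both methods report only what their recognition step admits.

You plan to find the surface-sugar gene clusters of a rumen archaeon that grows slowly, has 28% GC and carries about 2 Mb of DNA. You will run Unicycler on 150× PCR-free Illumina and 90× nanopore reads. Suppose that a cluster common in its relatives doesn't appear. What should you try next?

Your pipeline also has an entrance test, and repeating such a test tends to exclude the same candidates. Your tether is the short-read graph, whose gaps Unicycler can inherit. In bacteria with extreme GC, whole clusters can vanish despite deep PCR-free data, probably through library bias. You might thus report a gene loss that never occurred.

For archaea this is only a suspicion, and even bacterial results vary between laboratories. Fortunately, unlike the RNA selectors, you need no second experiment. Assemble your nanopore reads alone, polish with the Illumina reads, and align the two assemblies as nucleotides. Then map raw long reads to a relative's cluster. If you have it, coverage should run throughout.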